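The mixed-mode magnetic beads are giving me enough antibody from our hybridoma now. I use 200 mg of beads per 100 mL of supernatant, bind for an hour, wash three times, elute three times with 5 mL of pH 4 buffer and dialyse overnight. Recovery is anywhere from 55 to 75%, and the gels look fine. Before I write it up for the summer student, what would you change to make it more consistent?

I'd keep the method and tighten the elution first. Leftover wash buffer can push a 5 mL elution above pH 4, and small shifts there change recovery considerably. Your yields are respectable, so it mostly needs fixed settings that a newcomer can follow.

1. Harvest at a consistent culture stage, then spin, filter and adjust to the beads' recommended binding pH, since spent medium varies in acidity.
2. Measure the starting IgG with the same assay each time, and keep the load below about 80% of bead capacity. A fixed 200 mg may be too little for a rich harvest.
3. Resuspend the bead stock fully before dispensing, and bind for an hour at room temperature with end-over-end mixing.
4. Specify the magnet and a minimum separation time, and wait until no beads remain suspended. Collecting from 100 mL is slow, so splitting it between smaller tubes helps.
5. Fix the volume and duration of the three washes. Make the last one weakly buffered, around 5 to 10 mM, and remove all the liquid.
6. Specify the eluent's molarity and volume per mg of beads, since weak buffer and thick suspensions can both leave antibody bound. Mix each elution for ten minutes, and check the first one's pH. If it is above about 4.2, use more eluent or a stronger buffer.
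7. Neutralise immediately with a pretested volume of 1 M Tris at pH 8.5, then dialyse. Record the final volume, because it changes overnight and affects the calculated recovery.
8. If you reuse beads, clean them the same way each time and log the cycles.

Before handing it over, run it once with a fourth elution and assay every fraction. Antibody in the depleted supernatant calls for more beads or longer binding, while antibody in the fourth elution calls for more eluent, say 10 mL. If the ligand is MEP (mercaptoethylpyridine), also compare 0.1, 0.25 and 0.5 M acetate at pH 4 before trying a slightly lower pH. Stronger acetate doesn't help every system and can cost purity, so check a gel and keep the weakest that works. A drop across dialysis points to precipitation or handling loss.

Have the student keep every fraction in the fridge until the yield is known, so most mistakes can be rescued.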